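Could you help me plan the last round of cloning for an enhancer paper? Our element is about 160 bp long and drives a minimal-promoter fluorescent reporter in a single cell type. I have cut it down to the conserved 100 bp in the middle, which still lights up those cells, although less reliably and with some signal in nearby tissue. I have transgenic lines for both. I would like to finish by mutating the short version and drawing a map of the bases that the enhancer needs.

I would base the map on a longer fragment. Your 100 bp piece has lost both reliability and specificity, so it may label the target through a broad activity that is controlled differently in the whole element. Its activity does not show that the ends are expendable. The same core could be entirely silent with mutated ends attached, because replacement and removal create different spacing and junctions.

1. Make your reference the shortest fragment that stays specific, which for now is the 160 bp element. Functional edges can lie outside a conserved block.

2. Put most of your effort into six constructs. Delete the left end, the right end and both, then make the matching three with equal-length replacements. Be ready for the two sets to give opposite answers.

3. Score target cells and other cell groups separately for every construct. Test the core reversed as well, since its remaining activity may depend on orientation.

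4. Test each half of the core and mutate it in blocks. Watch for gains as well as losses, because one part may activate broadly while another restrains it.

5. Rebuild the informative mutations in the 160 bp reference before putting them on your map.

6. If a replacement silences the reporter while the matching deletion does not, resist writing it off as an accidental repressor site. That is less likely if each end, replaced separately, causes silence. Try a second replacement sequence and native truncations between 100 and 160 bp, bearing in mind that an intermediate piece can be less active than a shorter one.

7. Confirm any silence in several independent lines carrying a transformation marker, with the reference examined alongside.

Label each claim of necessity or sufficiency with the construct that supports it. The evidence for this kind of disagreement is narrow and does not tell us how common it is, so let your six constructs decide for your element. Claims about the native locus would need tests there.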